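Can a precise measurement give credit to the wrong thing?

Cytokine release is used to judge how strongly bacteria provoke macrophages, but it also depends on how many are engulfed. A mutant that is eaten more readily can seem as provocative as its parent, probably by making up in numbers what it lacks in potency.

In visual search, people are scored on learning to disregard a location where distractions often appear. Highly distractible people have more room to improve, so they can appear to learn better. In both cases, quantity gets mistaken for quality.

**Exercise**

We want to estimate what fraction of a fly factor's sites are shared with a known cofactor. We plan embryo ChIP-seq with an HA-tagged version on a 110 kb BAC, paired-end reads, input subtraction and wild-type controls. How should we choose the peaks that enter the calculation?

**Solution**

One group of sites has more raw material than the others, which can raise its scores without any stronger effect. Copies of the BAC's source interval correspond to bacterial load or distractibility, and probably push background over the calling threshold. Unbound sites would swell the denominator, making sharing look rarer.

The analogy suggests adjusting for dosage, but ratio-based correction is unproven here, and suspect calls can pack the whole interval despite both planned controls. Remove all peaks in the 110 kb, then find the motif among those left. Restore only independently supported peaks, such as distinct summits with strong motif matches. Calculate the overlap afterwards, reporting what was excluded and restored.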